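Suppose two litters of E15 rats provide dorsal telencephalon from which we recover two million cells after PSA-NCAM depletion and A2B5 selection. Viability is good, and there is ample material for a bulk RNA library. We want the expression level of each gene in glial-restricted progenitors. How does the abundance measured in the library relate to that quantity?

A lysate pools RNA from every cell, and here postmitotic neurons also pass selection. Let p be the progenitor fraction, estimated by counting βIII-tubulin-negative cells. If G and N are a transcript's abundances in progenitors and neurons, and RNA content per cell is similar, we measure

M = pG + (1 − p)N.

Expect p near 0.2, or about 400,000 progenitors. A progenitor-specific transcript therefore appears roughly fivefold too low.

Any purification retaining fractions a of progenitors and b of neurons gives

p′ = pa / [pa + (1 − p)b].

Re-sorting on shared markers makes a ≈ b, leaving p unchanged. We need b/a near zero.

Survival and adhesion provide that difference, and their effects multiply. Culture the cells on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF for about seven days. Passage twice, discarding unattached cells. Neurons die or wash away, so M approaches G.

Evidence for complete removal is limited, so repeat the stain before lysis. G now refers to culture-expanded progenitors, whose expression may differ from that in the embryo.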